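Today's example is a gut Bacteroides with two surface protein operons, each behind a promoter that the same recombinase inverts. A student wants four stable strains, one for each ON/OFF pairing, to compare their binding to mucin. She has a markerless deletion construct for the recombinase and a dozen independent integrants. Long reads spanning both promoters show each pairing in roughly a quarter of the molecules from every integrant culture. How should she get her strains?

Most of you would resolve the integrants, pick deletants and type their promoters. Before agreeing, ask what those deletants will inherit. Removing the recombinase freezes whatever orientations a cell has at that moment. When one pairing dominates the culture, nearly every deletant shares it, and you would need to return the recombinase on a replicating plasmid, then cure the plasmid, to recover the others.

But look at her reads. All four pairings are about equally common in the very cultures she will use. She has no skew to overcome, so your first instinct is right.

She should counterselect several integrants separately, confirm the deletions and run orientation PCR on both promoters. How many clones? For a 95% chance of finding a pairing at frequency p, she needs ln(0.05)/ln(1 − p) independent deletants. At one quarter, that is 11, and about 16 give the same assurance of finding all four. She can type a few dozen to get replicates, restreak them, confirm that the orientations hold after passage, and begin her binding assays.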